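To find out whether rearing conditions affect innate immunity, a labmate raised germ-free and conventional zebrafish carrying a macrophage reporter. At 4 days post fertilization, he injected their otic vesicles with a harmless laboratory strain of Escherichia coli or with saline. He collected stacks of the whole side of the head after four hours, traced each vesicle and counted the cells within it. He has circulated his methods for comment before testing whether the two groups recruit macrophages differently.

A macrophage appears in his count only after it has both traveled to the ear and entered it. With Mycobacterium marinum, entry is good enough at 3 days for this to measure recruitment, but at 4 days the cells tend to collect outside. His outlines could thus omit responding cells and conceal an effect of rearing. The evidence is qualitative and concerns another microbe, so he should film several larvae between one and five hours after E. coli injection to see where the cells settle.

If they gather around the ear, he should rescore the stacks with that tissue included. In a pilot with conventional wild types, he can plot cell density outward from the wall after bacteria and after saline. The distance at which the profiles converge sets one band width for all groups.

He should tally the vesicle and band separately, sum them, and subtract each rearing group's saline mean from its bacterial mean. His conclusion should survive modest changes in width. Alternatively, he could repeat the injections at 3 days, confirm entry and keep his original boundary.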